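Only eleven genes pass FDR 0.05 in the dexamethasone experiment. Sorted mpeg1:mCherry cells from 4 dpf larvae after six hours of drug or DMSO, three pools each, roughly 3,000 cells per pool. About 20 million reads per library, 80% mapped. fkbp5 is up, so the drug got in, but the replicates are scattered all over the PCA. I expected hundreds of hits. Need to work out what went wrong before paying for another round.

My best bet is that noise from low-input libraries is hiding the response. With 3,000 cells, 20 million reads can be mostly copies of a few molecules, and 80% mapping wouldn't reveal that. I'll first compare genes detected, duplication and gene body coverage. If PC1 tracks complexity, or moderately expressed genes drop to zero at random, I need better RNA recovery, and deeper sequencing won't help.

Next likeliest is variable sort purity. I'll plot mpeg1.1, mfap4 and csf1ra against krt4 for skin, actc1b for muscle and gch2 for autofluorescent pigment cells. Swings there call for a viability dye, tighter singlet gates and a nontransgenic control. Larval mpeg1 reporters also label metaphocytes (cldnh), dendritic-like cells (flt3), NK-like cells (eomesa) and some neutrophils (mpx), which express mpeg1.1 themselves and pass those gates. If their markers track the scatter, I'll validate a second macrophage reporter such as mfap4 and sort double positives. If fosab, egr1 and hsp70l drive the scatter instead, I need a shorter, strictly timed digest or a cold-active protease.

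The third candidate is clutch or sort day, which could be fixable now. If the pools were paired, I'll rerun DESeq2 with batch plus treatment after filtering low counts. I'll also check fkbp5 and tsc22d3 in each sample to catch a swap or underdosed pool, and only drop a library for an independent QC failure.

If all that looks clean, the response may just be too modest for three replicates, since fkbp5 is induced strongly enough to survive almost any noise. An excess of small p-values and enrichment of glucocorticoid targets in the ranked list would support that.

For the repeat, I'll use five or six clutches, each split between drug and DMSO, with staggered dosing and alternating sort order. I'll aim for 10,000 cells per pool, kept cold and sorted straight into lysis buffer, then prepare all libraries together with UMIs. If cells are limiting, more replicates beat bigger pools. Before paying for sequencing, I'll check cDNA traces and run qPCR for fkbp5, mfap4 and krt4.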